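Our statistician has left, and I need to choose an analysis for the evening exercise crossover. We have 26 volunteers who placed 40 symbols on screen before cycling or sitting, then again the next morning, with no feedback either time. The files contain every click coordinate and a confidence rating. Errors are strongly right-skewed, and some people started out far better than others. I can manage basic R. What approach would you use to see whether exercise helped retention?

I'd compare each person's morning error after cycling and after sitting, adjusting for their evening performance. This needs only ordinary regression.

First calculate each click's distance from its target, sqrt((x - target_x)^2 + (y - target_y)^2). Take log(error + 1), with error in pixels, to handle the skew, and average over the 40 symbols. That gives four scores per person. Remove recording failures, but keep large errors, as they may be real forgetting.

Make one row per person, with morning_diff and evening_diff each calculated as cycling minus sitting. Code order as 0.5 for cycling first and -0.5 for sitting first. Then run fit <- lm(morning_diff ~ evening_diff + order, data = d), followed by summary(fit) and confint(fit). Comparing people with themselves removes stable ability differences, evening_diff allows for learning better on one night, and order accounts for practice between visits. Don't center evening_diff, because zero needs to mean equal starting performance.

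The intercept is your exercise effect, and a negative value favors cycling. Calling it b, 100 * (exp(b) - 1) gives the approximate percentage difference in typical error. Report that with its confidence interval and a plot of each person's overnight change in both conditions. Use plot(fit) to check that no single volunteer drives the result, and repeat the analysis using median errors as a sensitivity check.

A paired t-test on overnight change is a simpler alternative, and should stay primary if your protocol specified it, though it is usually less precise. An item-level mixed model is worthwhile if many trials are missing or you want to examine confidence, which I'd keep secondary. If the errors show a tight cluster plus many wild misses, also compare the proportion of misses, since losing a location differs from losing precision.

If training was lenient, people may retain slightly wrong locations, and even adjusted error can miss how well those are preserved. In that case, add drift, the distance between each symbol's evening and morning clicks, as a secondary outcome in the same regression, excluding likely evening guesses. It may be more sensitive, but first check, with conditions pooled, that it is smaller than morning error for most people.

Write down your choice before comparing conditions. With 26 people you have about 80% power for a within-person effect of 0.57 standard deviations, so a nonsignificant result could still leave room for a modest benefit.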